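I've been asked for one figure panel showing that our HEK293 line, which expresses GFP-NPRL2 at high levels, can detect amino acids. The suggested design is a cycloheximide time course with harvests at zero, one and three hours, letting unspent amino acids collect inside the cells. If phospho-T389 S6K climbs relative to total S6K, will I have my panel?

The familiar cycloheximide shortcut changes two things together, because amino acids collect while short-lived proteins go unreplaced. Our NPRL2 fusion, a component of an mTORC1 inhibitor, could be gone by my last harvest. Whether that would cause the climb is an open question, but I couldn't credit amino acids from this design.

I'll try drug-free refeeding first, starting with 50 minutes of amino acid withdrawal and 10 minutes of restoration. The panel will compare phospho-T389 over total S6K in refed and still-starved cells, and I'll caption it as recovery from starvation.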